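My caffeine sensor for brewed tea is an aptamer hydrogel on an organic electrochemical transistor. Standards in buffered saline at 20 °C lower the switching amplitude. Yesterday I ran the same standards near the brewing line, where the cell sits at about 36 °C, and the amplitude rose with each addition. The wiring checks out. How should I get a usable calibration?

Both directions may be real. Warming can change the unbound aptamer's shape, so binding may shift the layer's capacitance the opposite way, even though caffeine is uncharged.

Titrate triplicate gels and nonspecific DNA controls at 20, 25, 30 and 36 °C. Subtract a settled blank at each temperature and keep the signs. Look between opposite responses for a region where caffeine binds silently, then thermostat and calibrate well away from it. This explanation is untested for your aptamer, so check that the capacitance change measured by impedance also reverses.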